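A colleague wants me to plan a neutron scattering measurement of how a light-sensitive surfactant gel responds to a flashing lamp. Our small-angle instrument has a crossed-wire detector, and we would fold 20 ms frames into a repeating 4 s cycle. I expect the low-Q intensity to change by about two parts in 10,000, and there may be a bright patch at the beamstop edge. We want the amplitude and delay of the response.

Normally I would sum the cycles and subtract their mean, but any detector oscillation locked to the frames would survive both. On D22, with 50 ms frames in a 10 s polarization cycle, leaked spots oscillate by nearly a part in a thousand, and this probably spreads into low Q. Our detector and timing differ, so that gives me a reason to check ours.

I'll minimize leakage and avoid normalizing by the unchecked patch. Then I'll measure water with our usual cycle, framing and beamstop, long enough to resolve two parts in 10,000. From the mean-subtracted intensity Z in frame k, I'll calculate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), with M = 200. I need to inspect both bright pixels and radial averages, because averaging could hide the pattern.

Negligible modulation in both means the detector needs no correction. Otherwise, I'll record an identically cycled blank with comparable statistics and subtract its C and S on a common scale, assuming detector stability. The water run goes first in the schedule.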